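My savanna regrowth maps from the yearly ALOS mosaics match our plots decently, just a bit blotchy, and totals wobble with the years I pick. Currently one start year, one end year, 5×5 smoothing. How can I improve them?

The biggest gain will come from using all the years and downweighting bad acquisitions. With only two, any moisture or calibration difference between them goes straight into your total, and smoothing can't remove it. I'd work in this order.

1. Check for year effects, the likeliest cause of the wobble. Plot mean HV backscatter by year for sites that should be stable, such as mature woodland and long-term grassland. If they rise and fall together, use them to fit a gain and offset for each year against one reference year, keeping some sites aside as a test.

2. Look at the date layer. Mosaics combine strips from different seasons, and wet soil can mimic regrowth. If blotches follow strip edges, normalise strip by strip, and drop wet-season acquisitions where you can. Soil moisture corrections may leave stripes, probably partly because JAXA has already adjusted the strips. Instead, map annual percentage change for every pairing of an early and a late year, split by days between acquisitions. In windows three or four strips wide, mask segments whose change quartiles fall outside the 10th to 90th percentiles across all segments and pairs. Check that stripes fade and known clearings remain.

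3. Check for a step between PALSAR (2007 to 2010) and PALSAR-2 (2015 onwards). If stable sites show one, correct it or fit the periods separately. Use the same processing version throughout where possible.

4. Fit a per-pixel slope to the corrected biomass series. Theil-Sen is a good choice because it resists an odd year. Flag abrupt, lasting drops as clearing and fit regrowth after them. If you have few years or masked stripes, difference the means of three or four at each end, weighting each year by its unmasked pairs at that pixel.

5. Treat fine, random blotchiness as speckle. A multitemporal filter such as Quegan's, applied in linear power, keeps more detail than your 5×5. If it is still noisy, report at 1 ha. Blotches that match burn scars or field boundaries may well be real.

For totals, sum all the changes, both positive and negative, since counting only gains turns noise into regrowth. Apply one biomass equation to all the normalised years, and remember that growth in dense stands will be understated as the signal saturates.

Finally, rerun the analysis leaving out each year in turn. The totals should now move much less, and the remaining spread is worth reporting alongside your calibration error.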